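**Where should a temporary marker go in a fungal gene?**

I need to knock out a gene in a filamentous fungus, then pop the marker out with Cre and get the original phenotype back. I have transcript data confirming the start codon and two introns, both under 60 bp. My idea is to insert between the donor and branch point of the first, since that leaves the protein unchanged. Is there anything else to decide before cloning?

**Best answer**

You could end up calling a strain restored when its gene is still partly crippled. Popping out the marker leaves a 34 bp loxP and any outer cloning bases. In introns as short as yours, that can substantially lower function, and sparing the donor, branch point and acceptor is no guarantee against it.

Aim about 7 bp upstream of your start codon instead, keeping every native base. The whole cassette turns the gene off by cutting it off from its promoter, but a lone loxP there is potentially close to neutral. Point both sites the same way, keep the leftovers short and make sure they contain no start codon.

Confirm the knockout phenotype in a purified, correctly targeted isolate before applying Cre. Afterwards, use three primers, two flanking and one within the marker. You want the wild-type product enlarged by exactly the scar. An additional marker band suggests mixed nuclei.

Not every lab sees the same thing, and the data behind this are slim. Test it by plating equal amounts of several excisants, the knockout and wild type, and judging both timing and strength of the trait.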